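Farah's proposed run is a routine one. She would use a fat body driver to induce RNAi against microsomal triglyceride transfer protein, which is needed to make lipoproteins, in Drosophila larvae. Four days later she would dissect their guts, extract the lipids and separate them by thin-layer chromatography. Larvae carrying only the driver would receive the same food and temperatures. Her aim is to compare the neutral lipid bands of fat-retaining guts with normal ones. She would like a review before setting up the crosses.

The four-day collection is sound. A reviewer might pause over it because one way of trapping fat in the fly gut gives only a brief effect. When dominant-negative dynamin, shibire K44A, is induced in the absorptive gut cells of second instar larvae, droplets occupy most of the posterior midgut at 6 hours and have all but disappeared at 24. Why they go is still an open question. That experiment calls for a harvest at about 6 hours, confirmed by early and late staining.

Farah, however, is knocking down microsomal triglyceride transfer protein in the fat body. This deprives the gut of the lipoprotein carriers that take its fat away, and larval guts remain loaded days after that knockdown is induced. Her harvest falls at a time when the material she wants is present. Bringing it forward to 6 hours would risk collecting before the RNAi had depleted the protein.

Her matched controls already supply the comparison she needs. She should set up the crosses, dissect on day four and run the plates as proposed.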